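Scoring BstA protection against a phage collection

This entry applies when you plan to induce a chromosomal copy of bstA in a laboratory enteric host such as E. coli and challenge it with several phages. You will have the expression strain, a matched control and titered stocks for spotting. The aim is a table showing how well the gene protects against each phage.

1. Pair every spot test with a measurement of multiplication in liquid. Induced BstA frequently looks stronger there, so spots alone can undersell it.
2. Dilute stationary cells to OD600 0.4 in LB to standardize density. For lambda, P1 and phi80, grow to that density instead, and supplement infections and lawns with 0.2% maltose, 10 mM CaCl2 and 10 mM MgSO4 to support adsorption.
3. Induce for 15 minutes at 37°C so that expression precedes infection.
4. Infect 0.2 mL at a final 100–1000 PFU/mL, which leaves room for multiplication. Shake for 2–4 hours at 37°C, or 30°C for phi80.
5. Stop the infection with 20 μL of chloroform, vortex and centrifuge. Titer on susceptible, defense-free cells so that BstA cannot affect the count.
6. Compare final-to-input ratios with a premature-stop control in biological triplicate. Adjust dose or duration if control phage barely increases or plateaus, since either can hide protection.
7. Verify that induction alone leaves growth normal, because sick cells can yield fewer phage.
8. Enter both results, and mark a pair weak only when both support that score.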